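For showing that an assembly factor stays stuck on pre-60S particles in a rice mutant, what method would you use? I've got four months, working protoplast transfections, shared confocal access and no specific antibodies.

I'd run sucrose gradients on protoplasts expressing an epitope-tagged version of the factor, then blot the fractions with a commercial tag antibody. Retention should appear as a shift from the free pool into the 60S region in the mutant.

- Transfect wild type and mutant with an HA or FLAG fusion, pooling a few million protoplasts per gradient. Keep expression low, since excess protein swamps the free fractions.
- Harvest after 12 to 16 hours. Lyse in 50 mM Tris pH 7.5, 100 mM KCl, 10 mM MgCl2 and 0.5% NP-40, with DTT, 100 µg/mL cycloheximide, and RNase and protease inhibitors.
- Spin through 10 to 40% sucrose for about three hours at 38,000 rpm in an SW41 at 4°C.
- Locate 60S by A254 and 25S rRNA, then compare the bound share of total signal across three independent preps.

Spend the first month checking expression and extraction, as nucleolar particles may need gentle sonication. Confirm the result by tag pulldown and RT-qPCR for 27S or 7S pre-rRNA if the factor is nuclear, or 25S if it acts late.

Without gradient equipment, pellet through a sucrose cushion and compare pellet with supernatant. Save the confocal for supporting evidence, since a localisation shift alone doesn't demonstrate particle binding. Image wild type first, because a factor that is already bright in the cytosol, as RPL24C is in Arabidopsis, can be stuck without that signal rising.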